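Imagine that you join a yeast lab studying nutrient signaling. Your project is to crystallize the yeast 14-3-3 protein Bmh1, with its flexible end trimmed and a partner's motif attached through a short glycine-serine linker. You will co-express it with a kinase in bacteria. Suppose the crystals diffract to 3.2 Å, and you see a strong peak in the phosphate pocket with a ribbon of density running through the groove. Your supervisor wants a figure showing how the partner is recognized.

A figure made by copying a known complex could show the wrong residue, on a chain pointing the wrong way. In human 14-3-3σ fusions made with protein kinase A, an apparently phosphorylated linker serine can lie backwards in a neighboring groove. Whether yeast fusions do this is unknown, which is a reason to look.

So begin with the part you trust, the folded domain. Calculate a map without peptide and turn on symmetry mates, because the tail may come from another dimer. Call the conserved C-terminal tryptophan zero, and count your way into each groove separately. A pocket with a lone peak may hold only sulfate, if your solution contains it.

Now use a ruler. Residue n can be at most 3.8 × n Å from that tryptophan, between alpha carbons. A serine at six cannot span 28 Å. A short distance, however, doesn't exclude a later residue, since tethers loop. Where the ribbon is vague, refine every candidate identically in both directions and compare omit maps. When the intended residue traces forwards into the pocket, draw your figure.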